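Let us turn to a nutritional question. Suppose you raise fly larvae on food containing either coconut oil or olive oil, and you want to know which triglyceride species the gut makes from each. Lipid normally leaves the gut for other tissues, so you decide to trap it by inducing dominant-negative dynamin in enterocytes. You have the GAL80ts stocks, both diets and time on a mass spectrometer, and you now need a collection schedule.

Collect the guts about 6 hours after warming the larvae. You may feel that a full day would trap more of the dietary oil, but this trap does not hold. Droplets increase by 3 hours, crowd the posterior midgut by 6, and are greatly diminished by 24.

Why might that be? The store changes at a rate equal to uptake plus synthesis, minus export and consumption. Export seems to need endocytosis, so it fails early. Longer dynamin inhibition may also disrupt uptake, though that idea has not been tested. A day-long induction could leave you analysing whatever remains after the trapped fat has gone.

The timings come from qualitative imaging of second instars, and diet may move them. For each oil, therefore, stain guts with Nile red at 0, 3, 6, 9, 12 and 24 hours, alongside equally warmed driver-only larvae. Take the earliest time that looks as loaded as a lipophorin knockdown. Then stagger your shifts so that every pool is dissected at its intended time, and normalise triglyceride to polar lipid.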